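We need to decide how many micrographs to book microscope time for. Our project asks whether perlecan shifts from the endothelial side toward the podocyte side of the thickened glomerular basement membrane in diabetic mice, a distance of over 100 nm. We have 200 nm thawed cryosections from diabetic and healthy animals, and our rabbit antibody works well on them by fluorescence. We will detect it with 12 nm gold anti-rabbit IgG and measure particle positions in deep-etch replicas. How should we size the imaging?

Settle the labeling first, because your budget depends on particles per micrograph. A gold secondary can barely label this matrix despite good fluorescence, probably because it penetrates poorly. You could spend the whole booking collecting little more than background. Plan on an unconjugated goat anti-rabbit bridge followed by gold anti-goat IgG, which may find more sites within its reach.

Run a pilot on both groups, at room temperature except where noted.

1. Refix mounted sections for 20 minutes in 4% paraformaldehyde, rinse, and quench in PBS containing 50 mM glycine.
2. Leave them in 2% IgG-free BSA/PBS overnight at 4°C. Keep out goat serum and bovine IgG, which can attract the conjugate.
3. Incubate with anti-perlecan in that buffer overnight at 4°C, and wash three times in PBS for 20 minutes each.
4. Add the bridge, initially for two to three hours at the concentration of your fluorescent secondary, and wash again.
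5. Add 12 nm gold anti-goat IgG, about 1:15 in blocking buffer, for two hours.
6. Wash three times in PBS for 10 minutes each, and fix with 2% glutaraldehyde.

Adjust the bridge concentration against no-primary and no-bridge controls, and include an exposed surface antigen to check the reagents. The evidence for bridging is limited, so confirm the gain for perlecan against your original two-layer scheme.

Then calculate micrographs per animal as the particles wanted divided by the product of specific particles per micrometer and micrometers of membrane per image. About 100 independent particles estimate the podocyte-side fraction with a standard error of at most five percentage points. Allow extra, since clustered particles may share one primary, and treat animals as your replicates.

The bridge adds up to roughly 10–15 nm of displacement. Your proposed shift is much larger, but do not interpret differences of only 10–20 nm.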